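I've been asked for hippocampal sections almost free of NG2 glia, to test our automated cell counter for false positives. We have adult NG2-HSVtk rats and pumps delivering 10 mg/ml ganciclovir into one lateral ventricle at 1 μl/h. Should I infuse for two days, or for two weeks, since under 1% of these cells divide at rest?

That percentage describes an undisturbed population, and I'll be disturbing it continuously. When a treatment kills dividing cells, and survivors divide to fill vacancies, each loss can supply fresh targets. NG2 glia do replace their neighbors, so the running pump probably catches one wave after another. Reasoning from the resting rate, I'd spend twelve needless days on tissue that is already becoming inflamed and losing neurons.

I'll take two days. At 240 μg daily, this line can lose about 85% of its hippocampal NG2 glia in one day and over 99% in two. Other labs' results are mixed, so before calling any section empty, I'll count cells positive for both NG2 and Olig2 by eye, against vehicle controls. I'll score the hemispheres separately and take the test sections from the infused side, where depletion is stronger.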